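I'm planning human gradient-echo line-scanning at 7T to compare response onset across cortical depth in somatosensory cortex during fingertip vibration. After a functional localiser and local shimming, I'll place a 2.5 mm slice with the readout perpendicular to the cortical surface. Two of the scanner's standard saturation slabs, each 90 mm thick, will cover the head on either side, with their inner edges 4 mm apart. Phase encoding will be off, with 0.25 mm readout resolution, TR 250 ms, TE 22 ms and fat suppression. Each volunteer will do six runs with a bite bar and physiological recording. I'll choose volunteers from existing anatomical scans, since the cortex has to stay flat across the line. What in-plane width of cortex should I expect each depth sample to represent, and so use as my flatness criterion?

With phase encoding off, each sample sums everything in the slice at that readout position, so its width depends entirely on what the slabs leave unsaturated. Your bite bar and physiological recording help with motion and pulsation, and fat suppression deals with most scalp signal, but none of them narrows the line.

How sharp is the edge of a 90 mm slab? For a given pulse, the transition width grows with slab thickness, roughly as thickness divided by time-bandwidth product. I don't know your pulse, but a product of 8 to 16 would give transitions of about 6 to 11 mm. The console typically marks the middle of that ramp, so each ramp would extend 3 to 6 mm inward and as far outward. Your line's centre is only 2 mm from either edge. It will probably be partly saturated, while tissue across 10 to 15 mm still contributes.

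The well-saturated tissue counts too. There could be 150 mm of it, and a residual of just 2% would equal 3 mm of untouched tissue, rivalling the line itself. Most of it won't respond to fingertip vibration, so it mainly adds noise and dilutes percentage signal change. The nearby shoulders are more troubling because they can contain activated cortex.

Suppose that cortex is flat for 4 mm and then bends away by 20 degrees. Another 3 mm out, it is displaced by about 1 mm, which is four samples and half the thickness of somatosensory cortex. Late responses from surface veins would then enter samples you label as deep, shrinking or distorting the onset differences you want.

I would therefore expect a width of roughly 10 to 15 mm, and screen provisionally for flatness over 15 mm. I'm confident that 4 mm is too narrow, but much less sure of the exact figure. Before selecting volunteers, image one pilot head with phase encoding on and the same slabs, TR and flip angle, and let that measured profile, shoulders included, set your final criterion.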